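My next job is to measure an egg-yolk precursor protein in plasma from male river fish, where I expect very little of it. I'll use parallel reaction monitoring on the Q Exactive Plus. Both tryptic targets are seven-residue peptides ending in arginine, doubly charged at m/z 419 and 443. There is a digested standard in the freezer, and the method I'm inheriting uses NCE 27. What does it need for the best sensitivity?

Above all, I must switch to direct collision energy and make my first injection at 10, the lowest setting. On this instrument, peptides with this length, charge and ending usually give their biggest fragment peaks at 10-12. The inherited value translates to around 21, so fine-tuning it would leave me at nearly double the energy I want.

I'll rerun the standard at 12, 14 and so on, stopping when fragment area clearly drops. Each peptide gets whichever energy serves it best. If the areas fall from the outset, I'm keeping 10.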